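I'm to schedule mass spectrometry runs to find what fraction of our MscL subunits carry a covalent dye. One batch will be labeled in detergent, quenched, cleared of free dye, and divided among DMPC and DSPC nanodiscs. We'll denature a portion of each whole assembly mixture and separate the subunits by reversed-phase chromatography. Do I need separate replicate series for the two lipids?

Treating these discs as interchangeable gives me pause, since lipids penned in a small space needn't behave as they do in bulk. Long DSPC favors expanded MscL in discs while short DMPC leaves it closed, opposite to what thickness suggests. My samples may well differ in shape.

To affect my answer, however, shape would have to influence either the labeling or the readout. The reaction ends before the channel meets either lipid, and the protein is unfolded before measurement. Sampling whole mixtures also means that no conformation is selected by purification.

Both samples report the same labeled fraction. I'll book one ordinary series and count the runs as technical replicates of a single labeling reaction.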